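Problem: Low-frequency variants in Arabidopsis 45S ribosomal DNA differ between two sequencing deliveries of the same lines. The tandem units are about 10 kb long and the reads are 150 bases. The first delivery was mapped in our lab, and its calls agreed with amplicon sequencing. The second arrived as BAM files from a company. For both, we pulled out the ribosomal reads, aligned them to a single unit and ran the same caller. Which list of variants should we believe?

The usual practice is to extract from delivered BAMs and trust realignment to even things out, but realignment only sees reads that the first mapping selected. Reads placed elsewhere stay lost, and reads from similar sequences become false variants. Even supposedly equivalent aligners can select differently.

Prefer the validated list for now. Group the company's entire BAMs by read name, convert them to paired FASTQ, and remap to the whole genome with your validated aligner, version, options and reference. Then extract again. The effect's size in plants is uncertain, so recheck against your amplicons.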